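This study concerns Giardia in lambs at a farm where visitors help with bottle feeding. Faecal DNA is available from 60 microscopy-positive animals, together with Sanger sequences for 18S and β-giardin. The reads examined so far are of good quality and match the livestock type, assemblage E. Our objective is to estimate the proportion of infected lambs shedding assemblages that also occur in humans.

**Testing.** Matching E sequences will establish only that E is present. Both existing assays may favour it over a co-infecting assemblage while giving clean traces. All extracts will therefore also undergo glutamate dehydrogenase sequencing and A- and B-specific PCRs, regardless of earlier agreement.

**Primary outcome.** A lamb will be positive if any assay reliably identifies A or B. It will count as "none detected" only after valid results from assays shown to reveal both in mixtures. All others will be undetermined, including lambs with only E at 18S and β-giardin and no further usable result. Discordant samples will be retested and treated as probable mixtures, with contamination and recombination considered.

**Validation.** The tendency of these two loci to miss B rests on limited data from pets and may differ in sheep. We will test A and B DNA diluted into E DNA. For each assemblage, we will also divide each assay's detections by detections from any assay, recognising that this overstates sensitivity.

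**Reporting.** We will present the positive proportion as an uncorrected minimum, with the undetermined count. Carriage will not be interpreted as transmission to visitors.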